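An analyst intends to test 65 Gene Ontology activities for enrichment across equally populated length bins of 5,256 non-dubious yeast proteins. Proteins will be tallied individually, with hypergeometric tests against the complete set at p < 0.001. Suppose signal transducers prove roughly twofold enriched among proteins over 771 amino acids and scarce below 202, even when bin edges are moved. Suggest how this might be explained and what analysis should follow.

Chance is an unlikely explanation. Testing 65 activities at p < 0.001 should yield only about 0.065 false positives per bin, and the pattern survives changes to the bin edges.

Gene duplication deserves a thought, because paralogues tend to share both length and function and so are not fully independent observations. This makes the hypergeometric p-values somewhat optimistic. However, duplicates occur in the background set too, and counting pairs twice does not in itself shift a proportion. To account for the whole enrichment, long signal transducers would need roughly twice the copies per family that the background would predict. Yeast signalling draws on many unrelated families, including sensors, kinases and GTPase regulators, whose close duplicates are mostly pairs. Duplication is therefore unlikely to explain both the excess of long proteins and the shortage of short ones.

The more natural explanation is modular construction. A signal transducer must usually receive an input, regulate its own activity, reach the right location and pass the signal on. These tasks often require separate domains, joined by disordered regions carrying docking and phosphorylation sites. A kinase domain alone takes roughly 250 to 300 residues, already too many for the smallest bin, and adding sensory or regulatory modules readily takes a protein beyond 771.

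The next analysis should test this explanation by annotating domains with Pfam or InterPro and comparing signal transducers with other proteins for domain number, domain length and sequence lying outside domains, grouping paralogues when estimating uncertainty. If the length difference shrinks greatly after matching for domain number, extra modules account for it. If it persists, larger domains or longer regulatory regions are responsible.

Yeast signal transducers thus tend to be long, most plausibly because they combine several functions in one chain, and an analysis of domain architecture should follow.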